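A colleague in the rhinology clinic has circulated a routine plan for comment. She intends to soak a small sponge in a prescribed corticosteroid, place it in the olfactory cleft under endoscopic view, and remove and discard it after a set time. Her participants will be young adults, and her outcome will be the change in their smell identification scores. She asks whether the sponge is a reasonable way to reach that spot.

Cleft sponges deserve a second look when they are used to collect fluid for measuring LCN15, a Bowman's gland protein, against total protein. In younger adults whose smell is normal, a small saline lavage taken head down returns about ten times as much on that basis. Seeing the sponge in the right place does not reveal how much olfactory secretion it takes up.

Here the sponge carries a drug in and is then thrown away. No fluid is analysed, and the outcome comes from a smell test, so the protein content of a recovered sample has no bearing on the result. Nor does the lavage's higher LCN15 ratio show that a wash would deliver a drug better. Accurate placement is what she needs, and direct view provides it.

She should apply the prescribed dose, confirm the sponge's position, keep the contact time consistent, and record its removal under the clinic's usual procedure. Smell should be tested the same way before and after treatment. I recommend keeping the sponge placement as written.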